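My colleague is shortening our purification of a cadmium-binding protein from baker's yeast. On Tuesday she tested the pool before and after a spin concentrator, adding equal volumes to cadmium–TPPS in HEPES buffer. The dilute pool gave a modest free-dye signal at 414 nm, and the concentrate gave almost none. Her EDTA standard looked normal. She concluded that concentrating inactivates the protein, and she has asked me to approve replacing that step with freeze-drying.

Retest both pools at the same protein concentration with 0.1% SDS in the reagent before changing the purification. Equal volumes put much more protein into the second cuvette. Proteins bind free TPPS and drag its band toward the cadmium complex at 432 nm, so a fully active concentrate can show less signal than its starting material. SDS counters this association. Her standard contained no protein and would look normal either way.

She should form the complex from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH at pH 8.0, add the detergent, and bring each sample to about 0.05 mg/mL. Scans from 400 to 450 nm should be compared with a protein-free blank and a lysozyme control. Spiking each pool with EDTA must produce the 414 nm peak, or the result remains unreadable.

If both pools now gain at 414 nm and lose at 432 nm, Tuesday's data give no reason to abandon the concentrator. This readout is qualitative and detergent can affect folding, so any claim about how much activity survives needs a separate measurement, such as calorimetry without either additive.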